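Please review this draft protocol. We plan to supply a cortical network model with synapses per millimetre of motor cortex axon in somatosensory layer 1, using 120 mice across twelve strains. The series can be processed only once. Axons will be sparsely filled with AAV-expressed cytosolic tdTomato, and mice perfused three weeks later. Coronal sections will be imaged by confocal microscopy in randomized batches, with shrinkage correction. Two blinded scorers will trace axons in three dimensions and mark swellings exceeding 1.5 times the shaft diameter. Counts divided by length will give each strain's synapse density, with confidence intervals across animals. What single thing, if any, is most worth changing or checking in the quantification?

The model needs an absolute number of synapses per millimetre, whereas the protocol counts swellings, so the question is whether that conversion introduces more error than the other steps. With ten mice per strain and an illustrative between-animal variation of 15%, the standard error would be about 5%. Shrinkage and projection could each distort length by tens of percent, but both are addressed by the correction and three-dimensional tracing. Randomized batches and blinded scoring limit drift and observer bias.

The swelling criterion is less secure. Cortical axon shafts are roughly 0.1 to 0.3 micrometres wide, while confocal resolution is about 0.25 micrometres laterally and worse axially. Combining widths approximately in quadrature, a 0.15-micrometre shaft appears 0.29 wide, and a bouton twice its diameter appears 0.39 wide. That ratio is about 1.35, so a true doubling fails the threshold. Small strain differences in calibre could therefore appear as differences in density.

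Better resolution alone would not settle the matter. Cytosolic tdTomato reports volume, and a swelling can hold a mitochondrion without a synapse, one synapse or several, while other synapses sit on almost unswollen shaft. Published results on this mismatch are mixed, and the proportions in this projection are uncertain, but errors of tens of percent are plausible and need not cancel. That would exceed the sampling error severalfold, and neither scorer agreement nor more animals would expose it.

The most valuable change is to calibrate swelling counts against actual synapses before processing the irreplaceable series. In a few additional mice from contrasting strains, labelled segments should be scored as planned and then reconstructed by correlative volume electron microscopy, counting synapses along their entire length, including between swellings. This will show whether a common conversion factor is adequate while the method can still be changed. Without it, there is a substantial risk of supplying the model with precise swelling densities that are biased estimates of synapse density.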